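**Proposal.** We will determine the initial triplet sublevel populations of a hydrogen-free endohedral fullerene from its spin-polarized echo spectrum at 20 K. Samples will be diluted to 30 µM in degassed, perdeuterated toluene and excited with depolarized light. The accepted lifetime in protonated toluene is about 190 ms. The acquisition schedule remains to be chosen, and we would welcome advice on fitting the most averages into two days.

**Review.** Uneven excitation of molecular orientations is the familiar objection to such fits, but depolarizing the light largely answers it.

My concern is that the only guide to the schedule is a slow decay belonging to a different environment. An observed decay rate is the sum of the molecule's own losses and those its host provides. The smaller the first, the more the lifetime depends on the second.

A rigid cage without hydrogen has few efficient losses of its own, and this one decays at only about 5 s⁻¹ overall. Deuteration may remove 1 s⁻¹ or so, probably because the solvent's lower-frequency vibrations are poorer energy acceptors. A schedule packed tightly around 190 ms would then leave more old, thermalized triplets than intended. Their absorptive signal would mix with the fresh polarized spectrum and bias the fitted populations.

The proposal should state that a deuterated glass can prolong the triplet even though the chromophore has no hydrogen to exchange. Multiply the lifetime by 1.3 to 1.4, a provisional factor with narrow support, and budget for 250 to 270 ms. For 1% survival, f ≤ 1/(4.6τ) gives about 0.8 Hz. Begin the first day with a delay scan to 1.5 s at 0.4 Hz. Separate the early polarization decay from the slow absorptive component, and take the latter as the lifetime if spin–lattice relaxation is much faster. Recalculate the rate, and accept it only if signal per shot and fitted lifetime both hold steady when it is halved.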